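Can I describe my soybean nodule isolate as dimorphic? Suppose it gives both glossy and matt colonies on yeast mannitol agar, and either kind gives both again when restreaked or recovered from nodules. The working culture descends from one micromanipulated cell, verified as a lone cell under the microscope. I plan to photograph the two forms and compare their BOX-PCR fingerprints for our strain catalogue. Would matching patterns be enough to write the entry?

Yes. With that culture history, matching fingerprints justify calling it dimorphic, meaning one strain with two forms.

The description becomes unsafe when an isolate has been purified only by picking colonies. In soybean nodule isolates, two distinct bacteria can stay together through repeated streaking and even through a plant. A colony need not have a single founder, so the return of both forms cannot settle how many organisms are present.

Your culture, however, began with one cell that was seen to be alone. There was no second founder to carry along, and you have no need of extra separation work. Carry out the comparison you planned.

1. Plate from the stock derived from that cell, using normal aseptic technique. The argument depends on this ancestry, so do not substitute an older stock.
2. Use one batch of medium and a dilution that gives well-spaced colonies. Incubate for at least a week so that slow colonies develop their mature appearance.
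3. Photograph glossy and matt colonies at the same age and spacing. This keeps differences caused by age or crowding out of the description.
4. Pick several colonies of each form and prepare DNA from each separately. Restreak a little of each and record which forms its descendants take.
5. Run BOX-PCR on all the preparations together, with a no-template control, and compare them on one gel. Repeat from fresh preparations to confirm that the patterns are reproducible.
6. Record the medium, temperature and incubation time, along with how the founding cell was isolated and verified. Readers need that last detail to see why the conclusion holds.

When the patterns match, enter the isolate in the catalogue as one dimorphic strain with glossy and matt forms.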